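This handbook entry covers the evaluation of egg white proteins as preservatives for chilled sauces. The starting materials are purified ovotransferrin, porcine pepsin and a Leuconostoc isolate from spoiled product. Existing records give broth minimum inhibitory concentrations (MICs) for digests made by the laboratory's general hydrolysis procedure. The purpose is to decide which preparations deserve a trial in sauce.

Pepsin is usually stopped at 80 °C for 15 minutes, but this can make lactoferrin digests roughly twentyfold weaker, even though lactoferricin itself is heat stable. The evidence is limited and may not extend to ovotransferrin, so check directly.

1. Digest 5% (w/v) protein for four hours at 37 °C and pH 3.0, with pepsin at 3% of protein mass. Split the batch so that both halves share one digestion.
2. Bring one half gradually to a steady pH 8.0 with 1 M NaOH. This inactivates pepsin while sparing any heat-sensitive components.
3. Heat the other half, cool it, and match pH and salt so that only heating differs.
4. Freeze-dry both whole, because fractionation can lose activity.
5. Measure MICs at one endpoint beside intact protein and a salt-matched enzyme blank, since either could inhibit growth.
6. Divide heated by unheated MIC. Twofold is noise, while fourfold or more across independent digests suggests loss.
7. Reject candidates only after testing them unheated, because agreeing replicates cannot expose damage they all share.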